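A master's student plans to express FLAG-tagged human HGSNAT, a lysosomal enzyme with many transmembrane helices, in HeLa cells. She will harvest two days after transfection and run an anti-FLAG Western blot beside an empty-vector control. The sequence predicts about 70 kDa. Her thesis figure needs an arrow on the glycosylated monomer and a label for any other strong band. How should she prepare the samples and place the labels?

**1. Can she heat an SDS lysate and label the bands by predicted mass?**

No. Direct SDS extraction followed by heating at 65°C gives mainly a sharp band in the upper 70s of kDa, probably an aggregate. The glycosylated monomer runs at 62 kDa, below the prediction. The pair looks like protein with and without sugars, so her arrow would land on the wrong band.

**2. What should she do before labeling anything?**

She should divide one harvest and compare two preparations. One half is extracted directly in 2% SDS and heated at 65°C in reducing sample buffer.

The other half is frozen and thawed six times in phosphate-buffered saline with 1% protease inhibitor cocktail, then spun at 100,000 g for 30 minutes at 4°C. She homogenizes the membranes in Tris-buffered saline with 1% dodecyl maltoside (DDM) and inhibitors, rotates them overnight at 4°C, and spins again. She denatures both supernatant and pellet overnight at room temperature in reducing sample buffer containing 2% SDS. This procedure yields more monomer, but it differs from direct lysis in several ways, so she should copy all of it.

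She then blots equal cell equivalents of the heated lysate, DDM supernatant and DDM pellet.

**3. How does she read those lanes?**

An upper band that gains at the expense of the lower one in the heated lysate points to aggregation, even if some appears in the gentle extract too. The pellet shows whether DDM merely left that species behind. An upper band that is unchanged across preparations merits a glycosidase digest beside an identically incubated no-enzyme control. She should look for the two bands to converge, since a glycosylated aggregate could also shift.

If the upper band tracks the harsh preparation, she labels it a probable aggregate and puts the monomer arrow at 62 kDa.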